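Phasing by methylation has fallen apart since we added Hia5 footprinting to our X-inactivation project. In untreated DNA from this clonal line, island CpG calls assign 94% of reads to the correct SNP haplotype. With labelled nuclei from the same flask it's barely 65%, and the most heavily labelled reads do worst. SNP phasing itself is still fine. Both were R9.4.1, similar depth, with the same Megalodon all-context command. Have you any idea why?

Most likely, m6A is corrupting Megalodon's CpG calls. The R9.4.1 signal reflects five or six bases at once, and although the all-context model reports both marks, it calls CpGs poorly when m6A is nearby. Hia5 heavily labels the open islands of the active X, which would blur their distinction from the inactive X and explain why your most labelled reads do worst.

I would work through it in this order:

1. Recall CpGs from both samples' fast5s with Nanopolish or nanoHiMe, whose hidden Markov models tolerate m6A much better. Call log-likelihood ratios ≥ 1.5 methylated and ≤ −1.5 unmethylated, discard the rest, and rephase.
2. Split reads by SNP haplotype and compare island calls between samples. A shift in either direction that grows with labelling and shrinks after recalling would support this.
3. If errors persist, rephase using only CpGs with no A or T within about five bases, since complementary-strand reads see the other adenines. Filter by reference sequence, because m6A calls are also imperfect. Apply the same filter to the untreated reads to see what losing sites costs.
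4. If too few sites survive, train a simple classifier on SNP-phased reads using both CpG scores and m6A density in roughly 50-bp windows, as promoter accessibility itself identifies the active X. Exclude escape genes and test on held-out islands.

To confirm the artefact, sequence PCR-amplified island DNA left untreated or treated with M.SssI, Hia5 or both, which reveals false and missed 5mC calls. For future runs, try those controls on R10.4.1 with Dorado, or use PacBio Fiber-seq. Meanwhile, rely on SNP phasing, especially for comparing accessibility between alleles.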